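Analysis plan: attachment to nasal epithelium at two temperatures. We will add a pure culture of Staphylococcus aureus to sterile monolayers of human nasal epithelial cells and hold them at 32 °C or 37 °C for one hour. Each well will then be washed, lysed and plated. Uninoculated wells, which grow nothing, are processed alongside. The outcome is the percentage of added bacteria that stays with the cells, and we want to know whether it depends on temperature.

Colonies will be counted without strain typing. Typing is needed when purchased mice receive a low nasal dose, because they can yield a different S. aureus of the same multilocus sequence type, probably one they already carried, and so disguise a failed colonization. These monolayers are sterile and the uninoculated wells are blank, which leaves the pure inoculum as the only source of colonies. For each well, we will divide recovered colony-forming units by those added and multiply by 100. We will compare these percentages between temperatures across independent experiments.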